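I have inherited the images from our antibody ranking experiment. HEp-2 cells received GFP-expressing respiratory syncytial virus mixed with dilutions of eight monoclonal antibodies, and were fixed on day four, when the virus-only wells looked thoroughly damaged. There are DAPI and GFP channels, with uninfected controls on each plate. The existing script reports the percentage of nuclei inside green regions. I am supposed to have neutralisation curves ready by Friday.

Heavy damage on day four matters, because this virus fuses HEp-2 cells and eventually kills them. Dying syncytia can stay attached after losing GFP, and the script would call all their nuclei uninfected. That would probably lower the virus-only score most and make the antibodies look weaker.

I will therefore find syncytia from DAPI alone, merging neighbouring nuclei and keeping large clusters. My cutoffs must recover hand-marked syncytia while finding almost none in equally dense uninfected wells. For each well I will report syncytium count and area alongside GFP area and total nuclei, all per imaged area.

For the curves, I can use the fraction of nuclei in either a green region or a syncytium, counting each once. Neutralisation is then 100 × (virus-only − antibody) / (virus-only − uninfected), using same-plate control means.

The evidence for this fading comes from mouse hepatitis virus, so I will overlay the masks to see how many of our syncytia are actually dark. Cells that have already detached are beyond recovery, and heavy loss would mean repeating with earlier fixation.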